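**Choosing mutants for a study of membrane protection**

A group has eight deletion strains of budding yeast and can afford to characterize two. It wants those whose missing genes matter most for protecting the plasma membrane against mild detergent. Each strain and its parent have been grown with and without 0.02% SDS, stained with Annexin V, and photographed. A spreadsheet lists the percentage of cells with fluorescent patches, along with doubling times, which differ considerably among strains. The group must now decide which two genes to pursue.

The choice depends on what the patches represent. Yeast expose phosphatidylserine at bud scars even without stress, and scarred mothers make up roughly half of a typical growing culture. A mutant may therefore top the list simply because it accumulates mothers. Subtracting its untreated value does not solve this, since SDS can change that proportion, and a mother that already stains cannot become positive a second time. The strains should be measured again with scars made visible.

1. Grow each strain for three hours in rich medium with and without 0.02% SDS.
2. Treat with about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol for 60–90 minutes at room temperature. Find a time for each strain that allows staining and leaves scars recognizable.
3. Apply red Annexin V for 20 minutes, followed by Calcofluor white, and record both signals throughout the cell.
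4. Disregard patches on ring-shaped chitin, which marks scars. Count those on chitin spots, because cells also deposit chitin at wounds.
5. Compute 100 × (cells with at least one patch outside scars) / (all cells scored). Keep a separate tally of lysed and uniformly labeled cells.
6. Rank mutants by how far their increase over mock exceeds the parent's, using independent cultures.

Scar labeling rests on few observations, made in digested cells. Confirm in every strain that mock patches lie chiefly at rings and that added patches coincide with spots. The ranking reflects exposure at the time of staining, which may omit earlier damage.

Before committing to two genes, test the leading strains for permeabilization. Dye exclusion alone can overlook most wounds, apparently because calcium-dependent repair closes them rapidly. Incubate undigested cells with DAPI for 15 minutes in medium alone, with SDS, with 20 mM EGTA, and with both. Heavy uptake only with both supports wounding and resealing, as does local recruitment of Pkc1-GFP to the cortex. Because EGTA may sensitize cells, these uptake percentages should not be taken as wounding rates in normal medium.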